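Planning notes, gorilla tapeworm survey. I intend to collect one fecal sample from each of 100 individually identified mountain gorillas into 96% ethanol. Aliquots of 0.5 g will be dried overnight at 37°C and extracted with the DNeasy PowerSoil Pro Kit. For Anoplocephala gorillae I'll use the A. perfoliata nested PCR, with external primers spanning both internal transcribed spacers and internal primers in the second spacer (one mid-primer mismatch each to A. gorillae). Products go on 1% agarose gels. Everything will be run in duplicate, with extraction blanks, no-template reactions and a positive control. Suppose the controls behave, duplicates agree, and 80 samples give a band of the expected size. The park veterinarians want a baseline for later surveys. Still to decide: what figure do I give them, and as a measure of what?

Let's work out what a band tells us, given that we have borrowed the assay from a horse tapeworm. First, could the mismatches make us miss infections? A single mismatch in the middle of a primer usually costs little, unlike one at the 3′ end, and two rounds of amplification leave plenty of margin. Bead beating and inhibitor removal suit eggs in feces, and drying removes the ethanol. With agreeing duplicates and 80 positives, we have little sign of an assay struggling at its limit. We could still miss animals with immature worms or little shedding that day, so some of the 20 negatives may be infected.

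Next, could we be counting something else? Gorillas can carry another anoplocephalid, Bertiella, and a 1% gel cannot distinguish products of similar length. But it would have to amplify with both primer pairs, including one in a spacer that diverges considerably between genera, and give about the right size. To shift our figure much, it would also have to occur in many animals lacking A. gorillae, the usual tapeworm of mountain gorillas. That combination is unlikely. Sequencing a handful of products from different groups is a proportionate confirmation for an assay in a new host. Carryover is the other source of false bands in nested PCR, but clean blanks and agreeing duplicates argue against it on any important scale.

So we give the veterinarians 80%, with a 95% confidence interval of roughly 71 to 87%, somewhat wider if infection clusters by group. We call it the apparent prevalence of A. gorillae infection, measured by nested PCR on one fecal sample per animal. True prevalence may be a little higher, and the figure does not measure worm burden or disease. It is a sound baseline for later surveys using the same sampling and assay.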